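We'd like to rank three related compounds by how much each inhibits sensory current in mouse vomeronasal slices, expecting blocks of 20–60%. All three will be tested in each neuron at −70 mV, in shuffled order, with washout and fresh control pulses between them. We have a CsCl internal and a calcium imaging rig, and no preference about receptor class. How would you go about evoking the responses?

Most people would ask about rundown, but your shuffled order and fresh controls keep it from consistently favouring one compound.

I would think harder about the fact that your ranking rests on differences between portions of one response. When the whole response barely clears the noise, those differences sink into it, and the order you obtain is largely chance. How many cells a stimulus recruits tells you nothing reliable about this.

Diluted urine illustrates the trouble. At 1:100 it activates about 40% of neurons, yet yields just 2–4 pA. Blocks of 20% and 40% would differ by less than 1 pA, and you could easily pursue the wrong compound.

Use 17β-estradiol 3,17-disulfate (E1050), freshly diluted to 10 nM, with DMSO matched across solutions. For reasons nobody has established, responsive cells give something like 500 pA, which puts those two blocks 100 pA apart. Support for that figure is limited, so confirm it with your animals and internal. Search the apical layer, where your imaging rig may help, because responders can number from below 1% to about 12%.

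Give repeated 5 s pulses in vehicle to find the coefficient of variation, CV. Choose n pulses per condition so that CV × √(2/n) is below about 0.07, and add more to separate closely matched compounds. Calculate every block against the same cell's neighbouring controls.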